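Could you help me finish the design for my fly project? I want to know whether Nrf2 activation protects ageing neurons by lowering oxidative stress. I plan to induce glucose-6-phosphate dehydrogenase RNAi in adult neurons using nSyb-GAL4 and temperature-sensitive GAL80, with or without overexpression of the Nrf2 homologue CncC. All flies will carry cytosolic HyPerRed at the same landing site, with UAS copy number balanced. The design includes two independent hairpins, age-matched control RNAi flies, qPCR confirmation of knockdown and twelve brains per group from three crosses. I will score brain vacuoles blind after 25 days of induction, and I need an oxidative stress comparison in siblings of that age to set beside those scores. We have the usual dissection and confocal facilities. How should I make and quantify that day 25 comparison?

HyPerRed brightens when peroxide oxidizes it and dims when the cell reduces it again, largely through glutaredoxin and glutathione. That resetting runs on NADPH, which G6PD helps supply. Your knockdown could therefore raise the signal at an unchanged peroxide concentration, while CncC could lower it by supporting glutathione synthesis and NADPH production. You could get exactly the rescue you predict just by changing how quickly the probe resets. That would be a real redox change, but it wouldn't show that the neurons had suffered less oxidative injury.

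Brightness also depends on how much sensor is present. Your shared landing site and balanced UAS number deal with position effects and GAL4 dilution, and your controls experience the same ageing and warm induction. However, 25 days of CncC could alter protein turnover, and degenerating brains may contain less labelled cytoplasm. Calibrating each brain between its reduced and oxidized limits corrects for abundance, but leaves the resetting problem and the probe's pH sensitivity. Switching to a roGFP peroxide sensor would still leave you dependent on cellular reductants.

We therefore want a measure of damage to the tissue itself. Protein adducts of 4-hydroxynonenal, or 4-HNE, report lipid peroxidation, can be stained with your facilities, and should persist long enough to suit comparison with vacuoles. CncC may also speed clearance of the aldehyde, so fewer adducts would mean a lower damage burden without proving lower peroxide production. I'm confident about the probe's ambiguity, though less sure how large the staining difference will be.

Make whole-mount 4-HNE staining your day 25 comparison, using twelve sibling brains per group. Measure mean intensity blind, at fixed confocal settings, in predefined regions matching your vacuole scoring. Take one value per brain, include cross as a block, and test for each hairpin whether CncC shrinks the increase over control RNAi. Exclude the vacuoles from the measured area, since holes would make damaged brains look cleaner. Also subtract background from brains of each genotype stained alongside without primary antibody, since degeneration can raise autofluorescence. If adducts and vacuoles fall together, that supports protection through reduced oxidative damage, although it won't establish that one caused the other.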